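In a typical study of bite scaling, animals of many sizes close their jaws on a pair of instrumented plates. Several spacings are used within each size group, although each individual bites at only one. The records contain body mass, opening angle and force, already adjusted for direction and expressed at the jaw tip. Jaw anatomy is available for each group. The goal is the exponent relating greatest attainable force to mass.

Every such reading is the animal's peak force multiplied by a fraction that depends on how far it bit from its own best angle. Write this as F = P × f(θ, m), for angle θ and mass m. If P = a mᵇ, then

log F = log a + b log m + log f.

The observed slope therefore equals b plus the slope of log f on log m.

Angles alone cannot give that extra term's sign, because the best angle may change with size. Small animals can gape wider yet sit nearer their optimum, in which case one shared curve may worsen the bias.

To obtain f, model each group's force as muscle cross-section × length-dependent stress × cosine of pennation × lever ratio, rotating the jaw geometrically. Fit the angle of optimal fibre length separately for each group by nonlinear least squares. Regress it on mass, pooling only if justified. Normalise each curve by its maximum, divide readings by the resulting f, and refit.

Evidence for such shifts is limited and assumes maximal effort, so check some individuals across gapes.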